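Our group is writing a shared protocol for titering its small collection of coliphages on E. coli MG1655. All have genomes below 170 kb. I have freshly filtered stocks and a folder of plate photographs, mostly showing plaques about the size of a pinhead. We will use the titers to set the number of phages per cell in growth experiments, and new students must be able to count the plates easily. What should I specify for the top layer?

Most protocols specify 0.5-0.75% agar, but that can hide enough plaques to put a titer severalfold below what a softer layer reveals. You would then add several times more phage per cell than you intended.

Write in 0.3% ordinary agar above a 1.5% base, and say explicitly that agarose must not be substituted. At an equally low concentration, it can reduce counts and take away half or more of the plaque diameter, probably because it forms a stronger gel.

Support for this default comes from a narrow range of conditions, so validate it for each phage. Split one dilution series among duplicate 0.2%, 0.3% and 0.5% agar overlays, with volume, host density and incubation held steady. Let them solidify level, giving the softest extra time, and do three independent repeats. Divide plaques by the product of plated milliliters and dilution, then find where further softening stops raising the log titer.

Within that range, specify the softest layer that students can reliably set and count without plaques running together. Expect this to be 0.3%. Then lock the recipe and remeasure any stock titered another way.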